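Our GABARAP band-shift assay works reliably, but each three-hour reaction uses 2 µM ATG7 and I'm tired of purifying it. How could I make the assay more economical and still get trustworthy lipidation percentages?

Cut the ATG7 first, since 2 µM is generous for a catalyst. Compare 0.1, 0.25, 0.5 and 1 µM with your current reaction, sampling at 30, 90 and 180 minutes, and keep the lowest that gives the same yield. I'd expect 0.25 to 0.5 µM to do.

Then shrink reactions to 10 µl, since Coomassie needs only about 1 µg of GABARAP per lane. Freeze ATG7 in single-use aliquots and dilute it just before use in low-binding tubes.

Calculate the percentage as the lipidated band divided by both bands, using unsaturated images, and include no-ATP and no-ATG3 controls. ATG7 can make soluble AMPylated LC3B run like lipidated protein, and GABARAP may behave similarly. If a fast band appears without ATG3, pellet the liposomes and divide the fast pellet band by all GABARAP in pellet and supernatant, loaded in equal proportions.

If you're comparing conditions, sample before the plateau and keep ATG7 constant, because its concentration can change the percentages.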